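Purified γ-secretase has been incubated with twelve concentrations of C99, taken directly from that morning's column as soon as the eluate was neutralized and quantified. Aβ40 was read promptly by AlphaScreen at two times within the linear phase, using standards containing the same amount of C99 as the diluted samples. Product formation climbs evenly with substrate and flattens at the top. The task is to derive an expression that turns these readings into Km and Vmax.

Most people would first convert counts to product and fit a hyperbola. That assumes each reading reflects the amount of Aβ present. The assumption can fail with frozen C99, especially beyond a week at −80°C, when aggregates are thought to link beads and exaggerate small amounts of product. This substrate was never stored, so the first instinct is right.

Calibration gives product concentrations P₁ and P₂ at times t₁ and t₂. The rate is therefore v = (P₂ − P₁)/(t₂ − t₁).

Product comes from an enzyme–substrate complex whose formation and loss balance at steady state:

kon[E][S] = (koff + kcat)[ES].

Define Km = (koff + kcat)/kon and substitute [E] = [E]total − [ES]. Rearranging gives [ES] = [E]total[S]/(Km + [S]). Since v = kcat[ES] and Vmax = kcat[E]total, it follows that

v = Vmax[S]/(Km + [S]).

Fit all twelve rates to this expression by nonlinear least squares. Because Aβ40 is only one of the cleavage products, label the result as the apparent Km for Aβ40.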